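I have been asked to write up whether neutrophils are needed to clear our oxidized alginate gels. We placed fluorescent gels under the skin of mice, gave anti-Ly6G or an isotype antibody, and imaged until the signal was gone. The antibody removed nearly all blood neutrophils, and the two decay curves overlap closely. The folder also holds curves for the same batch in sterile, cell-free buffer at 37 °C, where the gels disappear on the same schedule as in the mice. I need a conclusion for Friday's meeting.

Could surviving neutrophils be hiding an effect? That is a worry with oxidation-sensitive gels such as hyaluronic acid, where a few continually recruited cells may supply enough oxidant. There I would disable the oxidative burst, and follow ablation and recovery, before calling neutrophils dispensable.

But this batch disappears just as quickly with no cells present. Hydrolysis accounts for the loss, leaving nothing for survivors to explain, so the ordinary reading holds. I will plot all three curves and report that these gels do not need neutrophils to degrade.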